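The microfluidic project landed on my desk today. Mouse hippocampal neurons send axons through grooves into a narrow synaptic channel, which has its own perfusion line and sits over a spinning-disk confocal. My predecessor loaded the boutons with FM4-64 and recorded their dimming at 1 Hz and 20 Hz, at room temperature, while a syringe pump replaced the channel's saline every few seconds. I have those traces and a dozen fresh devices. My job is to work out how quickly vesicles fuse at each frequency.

I should put about 1 mM Captisol or Advasep-7 in the syringe and keep it running whenever I record or stimulate for destaining. These β-cyclodextrins capture dye from exposed membrane. Even rapid exchange in a tiny channel removes only dissolved dye, so FM4-64 still in the lipid can ride back inside during endocytosis. The measured rate is approximately the true rate multiplied by the share of dye shed per fusion, and shedding half would make release look twice as slow.

For each device, the order will be as follows. I load, wash with scavenger, and continue with saline containing both scavenger and glutamate receptor blockers. Switching to plain saline at this point would give me a clean background while leaving the rate biased. I image a few minutes at rest, rejecting the run if it drops faster than about 1.5% per minute. That threshold would unfairly remove faint boutons if I used it on individual spots. I then deliver the test train and finish with 20 Hz for 100 seconds. The leftover signal gets subtracted, and the trace gets scaled to its resting value.

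Next I divide each window's rate of loss by its initial fluorescence to obtain k. Windows should span about 20 seconds at 20 Hz and 90 seconds at 1 Hz. The fast train, which mostly reflects reserve recruitment, can have an exponential fit if k holds steady. At 1 Hz, k should fall roughly three- to fourfold over 25 minutes as easily mobilized vesicles empty first, so I will report each window.

Experience elsewhere is mixed, and these devices need their own validation. I will run FM4-64 with and without scavenger, then the faster-dissociating FM2-10 with it. If FM2-10 beats scavenged FM4-64, I must improve clearance first. Finally, the rest-to-rest fractional drop from a short train, per second stimulated, should equal the early value in a long one.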